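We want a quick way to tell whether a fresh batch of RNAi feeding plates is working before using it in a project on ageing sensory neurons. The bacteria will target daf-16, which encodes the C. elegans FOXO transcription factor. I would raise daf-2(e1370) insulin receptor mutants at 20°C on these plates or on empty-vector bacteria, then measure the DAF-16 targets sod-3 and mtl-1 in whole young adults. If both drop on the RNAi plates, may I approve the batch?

Most people would reach first for sod-3 and mtl-1 qPCR, and here that is the right choice. The pair is uninformative in whole young adults of the sensory mutant daf-10(m79) at 20°C, which lack any induction despite owing most of their extra lifespan to DAF-16. You are using daf-2 animals, in which DAF-16 does drive both transcripts up, so there is a good signal for the RNAi to remove.

Place synchronized larvae on the two kinds of plate, using the same bacterial host strain and induction conditions. Wild type on empty vector gives you the uninduced baseline. Prepare three independent cultures per condition and collect them all at the same young adult stage.

Normalize each target's cycle threshold to several reference genes and compare the normalized values across cultures. Empty-vector daf-2 worms should stand well above wild type, and effective RNAi should pull both genes back toward the baseline. When you see that drop, read it as reduced DAF-16 function and approve the plates.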